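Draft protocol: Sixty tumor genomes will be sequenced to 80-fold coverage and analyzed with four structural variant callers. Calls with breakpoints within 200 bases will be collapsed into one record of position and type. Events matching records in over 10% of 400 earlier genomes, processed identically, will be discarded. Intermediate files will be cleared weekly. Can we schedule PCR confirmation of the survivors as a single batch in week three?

Comments: The schedule depends on the collapsing step, after which one program's guess is indistinguishable from four programs' agreement. Counts made from such records mostly reflect whichever source reports most freely, and its recurring errors can discredit real events at the same place.

Here, a caller that often misreads one region could push a true rearrangement over 10%. You would design no primers for it, and successful PCR on the survivors would never reveal the omission. This failure is established for RNA fusion callers. For your DNA callers it is a suspicion, which you can test by seeing whether confirmed rearrangements owe high frequencies to one program.

Book the PCR only once you have preserved caller support and put agreement ahead of frequency:

1. Suspend the weekly clearing, and retain each caller's breakpoints and read counts. Rerun earlier genomes if those details are gone.
2. Require agreement within a sample, trying two of four callers and tuning on confirmed events. Review separately any event types that few callers detect.
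3. Recount the earlier patients by that rule, and check that 10% comfortably exceeds your commonest true event.
4. Tabulate each caller separately, and discount its vote where it alone finds an event frequently.
5. Verify that confirmed cases survive with their own records left out, and then order primers.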